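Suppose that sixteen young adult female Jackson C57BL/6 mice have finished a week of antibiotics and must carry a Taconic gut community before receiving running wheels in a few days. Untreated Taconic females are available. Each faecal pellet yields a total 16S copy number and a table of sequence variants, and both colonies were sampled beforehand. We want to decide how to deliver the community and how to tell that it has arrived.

Total load sums donor-derived and native bacteria: T = D + N. Native regrowth restores T within days even when D is zero, so engraftment must be read from donor-specific variants gained and native ones lost.

D depends on delivery. Faecal or caecal gavage needs about a week to give donor-like composition, whereas co-housing needs about a day, possibly through continual ingestion of fresh faeces. Therefore cage each recipient with one Taconic female.

Swapping colonies changes both D and N, and gavage may then fail entirely. Pilot each direction, without assuming that co-housing rescues it.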